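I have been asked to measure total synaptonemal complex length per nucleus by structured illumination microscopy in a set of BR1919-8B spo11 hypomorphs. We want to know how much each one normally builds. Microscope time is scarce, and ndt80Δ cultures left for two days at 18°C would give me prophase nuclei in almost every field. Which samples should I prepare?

Better optics won't help if my cultures change the phenotype. That arrest takes some severe hypomorphs from rare, partial synapsis to some complex in nearly all prophase nuclei. Working experience says other alleles scarcely gain, so my length differences could be skewed, perhaps even reversed.

I need NDT80 diploids, all at 18°C, spread at 30 hours near peak synapsis. Red1 staining will roughly match stages. I know of no test showing that this ranks alleles more accurately, but it avoids the added time. I'll trace Zip1 in at least 100 Red1-positive nuclei per strain.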